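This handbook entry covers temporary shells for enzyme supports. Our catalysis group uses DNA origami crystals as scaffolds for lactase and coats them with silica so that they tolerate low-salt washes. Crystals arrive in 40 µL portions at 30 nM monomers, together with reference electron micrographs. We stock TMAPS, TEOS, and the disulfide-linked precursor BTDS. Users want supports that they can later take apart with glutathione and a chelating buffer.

The most plentiful silane does not necessarily control how a shell behaves. A minority of TEOS can make it resist reduction, apparently by condensing before BTDS does.

1. Shake the crystals at 4°C for 30 minutes with 0.75 µL of TMAPS diluted 1:9 in methanol. This primes the DNA.
2. Add about 1.9 µL of neat BTDS and no TEOS. The generous dose offsets sluggish growth without introducing a permanent network.
3. Warm in stages to room temperature over about eight hours, then shake overnight, because protection develops slowly.
4. Treat portions with and without fresh 10 mM glutathione for three hours, and wash. The pair separates degradation from poor coating.
5. Soak them in magnesium-free Tris-acetate-EDTA for at least three hours beside bare and TEOS-coated crystals, since reduction alone may leave crystals standing.
6. Accept the batch if electron microscopy shows that only bare and reduced BTDS crystals collapsed. If unreduced BTDS crystals collapse, use more precursor and time.

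Evidence is sparse and inconsistent across laboratories, so check each new support, including its enzyme activity.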